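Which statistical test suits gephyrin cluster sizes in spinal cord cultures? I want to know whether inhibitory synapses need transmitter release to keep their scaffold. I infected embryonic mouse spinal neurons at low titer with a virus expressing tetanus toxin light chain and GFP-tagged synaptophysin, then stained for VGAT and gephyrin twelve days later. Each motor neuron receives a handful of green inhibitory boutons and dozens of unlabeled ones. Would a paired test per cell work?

**Best answer:** Pairing green and unlabeled boutons on one cell is the usual choice, but it assumes that unlabeled boutons still release. Trace toxin can destroy VAMP2 without visible GFP, however strictly you threshold. Silent boutons then dilute your control group, and no test repairs that.

Instead, infect sister cultures in parallel with toxin or reporter-only virus at equally low labeling density. Measure gephyrin opposite green, VGAT-positive boutons in both, on motor neurons without GFP. Test coverslip means with preparation as a block. Verify silencing through depolarization-evoked FM uptake, and compare overall firing, because a difference between dishes need not be synapse-specific.

The evidence for hidden silencing is qualitative and from one culture system, so check your spinal neurons. Select VGAT boutons with an uncleaved-VAMP2 stain hidden, then score the fraction lacking it. Contamination is approximately (q − b)/(s − b), where q is that fraction for unlabeled boutons in toxin dishes, s for green ones there, and b for toxin-free dishes. If contamination is demonstrably small, your pairing is reasonable.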